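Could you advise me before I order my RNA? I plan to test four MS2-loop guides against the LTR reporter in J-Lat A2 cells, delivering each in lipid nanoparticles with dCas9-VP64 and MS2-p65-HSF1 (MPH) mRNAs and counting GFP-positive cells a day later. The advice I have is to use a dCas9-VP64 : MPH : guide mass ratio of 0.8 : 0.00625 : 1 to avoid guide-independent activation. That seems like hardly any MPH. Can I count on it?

Yes, start there without a preliminary titration. That ratio activates CD25 guide-specifically in Jurkat cells with little or no background, and also activates it in resting CD4 T cells. Equal masses would supply 160 times as much MPH relative to guide, and excess MPH can light up J-Lat cells without a targeting guide.

Run a scrambled MS2-loop guide at the identical ratio and dose, alongside untreated cells. Should it raise GFP, reducing MPH alone is your first move. Take forward whichever of your four guides clearly outperform that scrambled control.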